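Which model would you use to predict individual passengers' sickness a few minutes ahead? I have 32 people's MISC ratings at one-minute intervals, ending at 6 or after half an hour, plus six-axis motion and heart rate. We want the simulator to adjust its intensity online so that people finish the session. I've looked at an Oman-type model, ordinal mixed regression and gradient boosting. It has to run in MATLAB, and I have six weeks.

Use the Oman-type model, because it captures accumulation and recovery, so it can predict what changing intensity will do. Boosting will probably overfit 32 people.

1. Spend two weeks fitting population parameters with nlmefit, letting only gain vary individually. Keep early stoppers, without padding their later ratings.
2. Take another two to update each passenger's gain after every rating, using a Bayesian grid. Test three-minute forecasts, leaving one person out, against carrying the last rating forward. Keep heart rate only if it helps.
3. Use the last two to pilot control, keeping the predicted chance of reaching 5 below roughly 20%. Reduce intensity early, since symptoms lag and the model tends to plateau, missing sudden surges. Have passengers report changes immediately, and stop at 5 or higher whatever the forecast, because 6 can become vomiting within seconds. Even 5 isn't proven safe, so keep recording after stopping.

If fitting stalls, use ordinal regression on latest rating, recent slope and motion dose.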